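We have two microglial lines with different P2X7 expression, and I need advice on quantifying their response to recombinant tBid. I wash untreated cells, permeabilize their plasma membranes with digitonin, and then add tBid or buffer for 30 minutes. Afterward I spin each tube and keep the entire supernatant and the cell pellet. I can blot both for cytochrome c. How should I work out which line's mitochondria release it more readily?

The soluble share of cytochrome c is a fair measure of release when the fractions you keep contain all the released protein. It can fail in intact microglia treated for many hours, which appear to send cytochrome c into the medium inside microvesicles, with loading influenced by P2X7. Such experiments call for collecting vesicles and measuring mitochondrial loss against untreated controls.

Your cells are permeabilized before the stimulus arrives. Released cytochrome c diffuses straight into the buffer, all of which you keep, so you can use the usual supernatant and pellet calculation.

1. Titrate digitonin for each line. Choose a dose that opens nearly all cells to trypan blue while leaving cytochrome c in the pellet of buffer controls.
2. Use equal cell numbers, volumes and incubation times. Include several tBid concentrations, because a saturating dose can conceal a difference in sensitivity.
3. Spin all tubes promptly in the cold, remove each supernatant completely, and lyse each pellet in a known volume.
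4. Load equal cell equivalents of supernatant (C) and pellet (M) on the same blot, and quantify cytochrome c within the linear range.
5. Probe for VDAC or COX IV as well. The marker should stay in the pellet, confirming that you have not carried mitochondria into the supernatant.
6. Calculate R = 100 × C/(C + M) for every tube. Check that C + M is similar with and without tBid, which guards against handling losses.
7. Subtract each line's buffer-only R from its tBid values, and plot the corrected release against concentration.
8. Repeat with independent cultures, and report the difference between lines in percentage points, with a confidence interval, at a submaximal dose chosen beforehand.

The line with greater corrected release at that dose has the more responsive mitochondria under your assay conditions.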